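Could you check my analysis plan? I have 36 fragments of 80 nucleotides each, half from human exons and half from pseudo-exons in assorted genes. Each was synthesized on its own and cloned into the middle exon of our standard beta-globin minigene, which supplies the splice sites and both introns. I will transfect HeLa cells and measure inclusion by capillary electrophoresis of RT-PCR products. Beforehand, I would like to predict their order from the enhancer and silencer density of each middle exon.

Go ahead with exonic density. Scan each assembled middle exon in the sense direction, leaving off its first and last 3 nucleotides and including the cloning junctions, which can create motifs. Divide the number of positions covered by at least one hexamer by the length scanned. Make one ranking for enhancers and another for silencers, expecting more inclusion with more of the former and fewer of the latter. Then compare each with measured inclusion by rank correlation.

My advice would differ if you were predicting splicing in the original genes. There each candidate has its own intronic background, and density alone can flatter one that simply matches favorable surroundings. The better score in that setting is the difference between exon and flank coverage, divided by the greater of the two.

Your fragments left those surroundings behind. All 36 now sit between the same globin introns, so adjusting for flanks adds nothing to either ranking, and their native introns are absent from the RNA you will measure. Just report the outcome as activity in this minigene.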